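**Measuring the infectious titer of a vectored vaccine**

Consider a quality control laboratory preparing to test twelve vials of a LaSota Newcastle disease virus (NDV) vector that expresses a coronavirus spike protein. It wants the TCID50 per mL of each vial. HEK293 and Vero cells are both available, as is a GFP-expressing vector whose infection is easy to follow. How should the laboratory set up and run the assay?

The most important choice is the culture system, and it must be judged with the vaccine construct. Spike-expressing NDV gives a lower titer on HEK293 in DMEM than on adherent Vero in serum-free VP-SFM. The GFP vector causes strong damage and gives similar titers on both by day 7. Developing the assay with the convenient reporter can therefore approve a system that reads low for the vaccine.

On Vero, the spike vector forms aggregates and disrupts the monolayer, while on HEK293 it mostly rounds isolated cells. The lower titer may reflect infected wells being overlooked, or poorer infection or spread. Vero in VP-SFM is more sensitive in either case. It is also readable by day 4, when HEK293 plates cannot yet be scored.

The procedure is as follows.

1. Seed 96-well plates with 15,000 Vero cells per well in 100 µL VP-SFM containing 4 mM GlutaMAX.
2. On the following day, dilute each sample serially in medium with 1 µg/mL trypsin, using 1:10 steps, or 1:5 for low titers.
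3. Replace the medium in replicate wells with 100 µL of each dilution, and include uninfected controls.
4. Incubate at 37 °C in 5% CO2.
5. On days 4 and 7, score each well for rounding, aggregates and monolayer disruption.
6. Apply the Spearman–Kärber formula, log10 TCID50/mL = x + d(S − 0.5) − log10 v.

In this formula, x is the negative log10 of the last dilution with every well positive, d is the log10 dilution factor, S is the sum of positive fractions from that dilution onward, and v is 0.1 mL. Expect a coefficient of variation of about 35%. Alamar blue makes scoring more objective and gives similar titers, with no demonstrated gain in sensitivity.

The laboratory should run all twelve vials on Vero in VP-SFM and report the day 7 titers.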